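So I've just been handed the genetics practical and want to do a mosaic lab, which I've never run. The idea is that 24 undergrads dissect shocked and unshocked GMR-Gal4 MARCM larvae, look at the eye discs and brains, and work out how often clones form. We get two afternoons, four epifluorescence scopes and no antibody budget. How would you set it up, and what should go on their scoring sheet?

I'd do the crosses and heat shocks yourself, then have students score native GFP in fresh tissue, which needs no antibodies. Pilot it once, aiming for a few separate patches per disc.

1. Expand the stocks a month ahead. Larvae need hs-FLP, GMR-Gal4, UAS-GFP and an FRT tub-Gal80 chromosome opposite a matching FRT chromosome. Use homozygous stocks or larval markers such as Tubby, so wrong genotypes aren't scored as negatives.

2. Collect eggs at 25°C five days before each afternoon. About 48 hours after laying, put half the vials in a 37°C water bath, with the food below the waterline. Try 15, 30 and 60 minutes in the pilot. Aim for 75 wandering larvae per treatment per afternoon, and code the vials.

3. Use the first afternoon for practice. Under dissecting scopes, pairs pull out the mouth hooks with discs and brain attached, then mount them in PBS with coverslip spacers. View within 30 minutes.

4. On the second, each pair scores three larvae per treatment. Three pairs share each fluorescence scope in staggered 30-minute slots, giving 36 larvae per treatment and time to pool results.

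Give the sheet one row per disc, with columns for pair, vial code, larva number, disc intact or unscorable, Bolwig's nerve seen, GFP cell bodies in the disc present or absent, patch count, patch size, other labeled axons in the lamina and medulla, and the partner's independent count. Have them calculate the percentage of larvae with clones, using those with both discs scorable, and mean patches per disc.

Expect Bolwig's nerve, the larval optic nerve, to glow despite Gal80, even without clones. It is one bundle crossing the disc and following the stalk into the brain, so require green cell bodies in the disc for a positive. Confirm this pattern in your unshocked pilot larvae.

Explain that in the disc GMR labels only cells behind the morphogenetic furrow and that clones can merge or split, so they are estimating detectable clone frequency. Apart from the nerve, green fibers in the brain are axons from eye clones and shouldn't be counted again. A few unshocked positives are expected from leaky hs-FLP.

Keep pilot photographs beside each scope, showing a positive, a negative with only the nerve labeled, and autofluorescent gut or cuticle. They double as backup data if dissections fail.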